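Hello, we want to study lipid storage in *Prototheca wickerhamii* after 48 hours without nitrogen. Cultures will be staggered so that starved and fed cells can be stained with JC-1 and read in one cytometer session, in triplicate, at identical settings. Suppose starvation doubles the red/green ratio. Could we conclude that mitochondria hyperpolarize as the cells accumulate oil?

Day-to-day instrument drift is the obvious concern, and your single session disposes of it. But your conclusion runs backwards from an observation to one particular cause. That works only if the opposite state couldn't produce the same observation, which is something an assay's record in other organisms cannot guarantee.

You would be treating a doubled ratio as unique to increased potential. If failing mitochondria can give it too, your model could have starving cells gaining potential while they lose it.

There are grounds for doubt, though slender ones. In *P. wickerhamii*, CCCP can increase the ratio even though it should abolish the potential. Why is unknown. A doubling therefore suggests at most some mitochondrial perturbation, in neither direction specifically.

Give both fed and starved cells vehicle or graded CCCP, stain identically, and subtract dye-free backgrounds. Look for a clear decrease with CCCP in each condition. Without it, leave the direction unassigned. With it, seek confirmation from another potential probe, itself checked with uncoupler, before writing "hyperpolarize".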